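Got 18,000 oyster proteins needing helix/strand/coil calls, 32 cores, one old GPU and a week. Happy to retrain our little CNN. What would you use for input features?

I'd use per-residue embeddings from ProtT5-XL-U50. With a small CNN, they give roughly 81 to 87% three-state accuracy depending on the benchmark, matching or beating traditional profiles. They also need no homology search, which saves days and helps with oyster proteins that have few known relatives.

Load only the encoder, in half precision if your card handles it well. About 8 GB of GPU memory is comfortable. Sort sequences by length, start with batches of about 2,000 residues, and split proteins longer than 1,000 residues into windows overlapping by 100. The tokenizer expects spaces between residues, with U, Z, O and B replaced by X. Expect hours to a day, but time 200 proteins first. At 1,024 features per residue, storage will be around 15 to 20 GB in half precision.

ProtTrans provides a trained secondary structure head, so try that before retraining. For your own CNN, use the NetSurfP-2.0 training set of roughly 10,000 chains and keep the encoder frozen. Two convolutional layers with kernel size 7, 32 hidden channels, dropout of 0.25 and Adam at 0.001 are a good start. Mask unresolved residues, keep validation chains below 25% identity to training chains, and strip special tokens so that the labels line up.

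If GPU memory is tight, use ESM-2 650M, or the 150M version at some cost in accuracy. Both are feasible on your CPUs if the card proves too old. If you need conventional profiles, use MMseqs2 against UniRef50 with two or three iterations. I'd skip PSI-BLAST against UniRef90, since your week allows only about 18 core-minutes per protein.

Keep the class probabilities alongside the calls, and flag signal peptides and predicted disorder. Repetitive shell matrix proteins deserve particular caution because they are poorly represented among solved structures. Also check the AlphaFold Database for your species first, as running DSSP on confident regions of existing models could cover much of the job.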